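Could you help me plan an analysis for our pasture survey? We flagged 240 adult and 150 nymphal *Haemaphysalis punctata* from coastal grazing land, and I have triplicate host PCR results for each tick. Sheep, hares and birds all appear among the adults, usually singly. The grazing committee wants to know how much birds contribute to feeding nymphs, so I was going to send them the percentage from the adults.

An adult three-host tick can hold DNA from both earlier meals, because remnants in midgut cells can survive two molts. In laboratory-fed *Ixodes ricinus*, the older meal can show up roughly as often as the newer one, even by itself. Your percentage could therefore include birds that fed larvae.

First, label all adult detections "larval or nymphal meal, stage unresolved." Retain pairs of hosts once contamination and cross-reaction are excluded.

Second, divide bird detections by all host detections, counting each host once per tick. Call this A for adults and L for questing nymphs, which reveal larval hosts.

Third, calculate the approximate nymphal share, (A − fL)/(1 − f), where f is the unknown larval fraction of adult detections. This assumes comparable cohorts and detectability. Vary f widely, discard values giving any host a negative share, and report only conclusions that hold throughout. Confirm them by collecting nymphs from animals.

Carryover findings are sparse and mixed across laboratories, so check your species using adults reared on two known, different hosts.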